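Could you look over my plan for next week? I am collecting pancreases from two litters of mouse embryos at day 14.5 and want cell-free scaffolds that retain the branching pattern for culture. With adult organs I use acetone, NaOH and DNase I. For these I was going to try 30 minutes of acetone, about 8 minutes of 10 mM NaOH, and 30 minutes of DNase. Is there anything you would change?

Keep those timings, but crosslink first, because embryonic matrix collapses without its cells even after such gentle extraction. Before acetone, agitate the intact organs for 5 minutes at room temperature in fresh 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, then rinse thoroughly. This carbodiimide secures the lobules and basement membranes while still permitting cell removal and reseeding. The evidence is qualitative, so process a few organs without EDC and compare both sets with native tissue. Look for open ducts, continuous laminin, and loss of nuclei and E-cadherin.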